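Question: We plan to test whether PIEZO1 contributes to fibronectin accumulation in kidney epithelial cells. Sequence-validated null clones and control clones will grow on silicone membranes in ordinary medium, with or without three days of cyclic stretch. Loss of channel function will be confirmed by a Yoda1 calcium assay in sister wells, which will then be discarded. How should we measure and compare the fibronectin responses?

Best answer: A brief agonist test followed by a days-long endpoint resembles a design that can mislead. When the agonist stays on the cells, it may produce slow changes by additional routes. Yoda1's late effects often require PIEZO1, but can partly outlast the loss of its calcium response. With findings split between labs, you should check each endpoint whenever you dose for days.

That problem requires the compound to be present, however, and your fibronectin samples never meet Yoda1. It cannot act on them by any route, so an ordinary knockout comparison will do.

Harvest stretched and static cultures together, including their deposited matrix, and blot for fibronectin normalised to total protein. Run at least three independent experiments and test the genotype-by-stretch interaction. A smaller increase in the null clones would support a contribution from PIEZO1.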